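An Xbp1 splicing assay is meant to report how much a treatment stresses cells. Yet in MC3T3-E1 bone precursors, replating alone turns the signal on for hours, possibly through membrane tension as they flatten. Controls seeded that morning are therefore far from resting.

Calcium imaging has a similar trap. Rinsing immortalized astrocytes into serum-free saline enlarges the responses of one genotype until they match another's, probably through lipoprotein withdrawal, and a real difference disappears. Each measurement captures the cells' reaction to their preparation.

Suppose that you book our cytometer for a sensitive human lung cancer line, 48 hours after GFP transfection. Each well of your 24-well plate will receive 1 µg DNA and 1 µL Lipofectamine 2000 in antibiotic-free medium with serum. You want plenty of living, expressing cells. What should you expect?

Lipofection corresponds to the replating or the rinse, and your count to the distorted signal. The mechanism differs, however, and this reading errs low: the complexes can drive cells into caspase-dependent apoptosis. Be prepared to lose half or more, with perhaps only a minority expressing. That would understate what your line can do, and inspecting only attached cells would conceal the deaths. Neither a recovery period nor serum can be relied on to save them.

We recommend a pan-caspase inhibitor. Add Q-VD-OPh to 100 µM, wait 20 minutes, then add the complexes without changing the medium, and keep it present for all 48 hours. Survival can improve substantially, and most cells may express, although why expression rises is unsettled. To learn the gain in your line, bring triplicates with inhibitor and with matched DMSO, plus untransfected cells, each pooled with its floating cells and stained for viability.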